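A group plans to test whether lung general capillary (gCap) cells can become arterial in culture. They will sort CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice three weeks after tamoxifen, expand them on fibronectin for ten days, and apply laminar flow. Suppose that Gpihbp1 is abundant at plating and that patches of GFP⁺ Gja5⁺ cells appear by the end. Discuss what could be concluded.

Model answer: The design infers a cell's origin from an inherited label. Such an inference is only as specific as the initial labeling. If a few marked cells already have the final identity, their survival and growth will imitate conversion, and expansion can make a rare founder prominent.

The patches could thus descend from cells that were arterial all along, leading the group to overestimate gCap plasticity. Aplnr-CreER labels predominantly gCap cells, but close to 4% of labeled cells in tissue belong to arteries and veins. The smallest vessels may be missed, and purity after sorting has not been measured. Abundant Gpihbp1 cannot exclude a minority, and labeled venules even express it. The result would show only that gCap-enriched Aplnr-lineage endothelium yields Gja5⁺ cells.

A stronger claim requires validated starting cells. The group should pilot a CD157⁻ Kit-high gate with fluorescence-minus-one controls, test for depletion of Gja5 and Slc6a2 before plating, and ideally count remaining contaminants by single-cell profiling. They should then culture parent, selected and rejected fractions side by side. If gCap cells convert, patches should persist in the selected fraction as arterial carryover falls.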